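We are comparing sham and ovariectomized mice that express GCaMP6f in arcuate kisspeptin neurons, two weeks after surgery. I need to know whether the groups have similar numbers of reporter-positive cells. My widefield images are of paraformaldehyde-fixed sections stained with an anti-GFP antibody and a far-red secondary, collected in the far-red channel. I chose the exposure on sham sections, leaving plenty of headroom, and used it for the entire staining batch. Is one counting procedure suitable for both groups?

These images arise when antibodies bind the GFP portion of GCaMP6f and a dye on the secondary antibody emits light. The signal therefore marks where the reporter protein is. In living slices, GCaMP6f's own fluorescence also depends on calcium, and kisspeptin neurons can be several times brighter after gonadectomy. That is when settings chosen on intact tissue risk saturation during stimulation. Your tissue is fixed and you are detecting a calcium-insensitive dye, so that concern does not apply.

Keep the common exposure and use one counting procedure. Code the files to hide the surgery, select matching rostral, middle and caudal arcuate levels, and make the ordinary checks of focus, staining and pixel range. Subtract background consistently, set a detection threshold using negative-control sections, and apply the same size and inclusion rules throughout. Check a sample of the automated counts by eye.

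Calculate the mean count per section for each mouse and compare groups with the mouse as the experimental unit. Describe the outcome as reporter-positive cell number, since the label does not measure current kisspeptin production.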